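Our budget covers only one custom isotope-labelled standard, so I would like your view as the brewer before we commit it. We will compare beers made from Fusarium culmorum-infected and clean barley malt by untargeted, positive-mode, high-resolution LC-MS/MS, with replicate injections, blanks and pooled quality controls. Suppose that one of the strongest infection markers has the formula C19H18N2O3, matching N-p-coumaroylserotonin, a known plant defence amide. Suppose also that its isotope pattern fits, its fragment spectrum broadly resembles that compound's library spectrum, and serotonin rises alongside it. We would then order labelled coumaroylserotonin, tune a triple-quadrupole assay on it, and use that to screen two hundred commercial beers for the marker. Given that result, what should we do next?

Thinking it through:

A formula of C19H18N2O3 fixes the atoms but leaves their arrangement open. Every isomer gives the same protonated ion at m/z 323.139 and the same isotope pattern, so those two matches amount to one piece of evidence. Carryover or drift is unlikely to have created the marker, since our blanks and pooled controls should expose both. A larger conjugate could break apart in the source to give this ion, but we would probably see its parent eluting at the same time.

Isomers are harder to dismiss. Coumaroylserotonin has one hydroxyl on its acyl half and one on its indole half. Moving both to the acyl half gives caffeoyltryptamine, while putting both oxygens on the indole half gives a cinnamoyl amide of hydroxy-oxotryptamine. Barley makes cinnamoyl amides of oxidized tryptamine as defence compounds, so this is a realistic rival. These molecules share an amide linkage and related aromatic cores, which could produce broadly similar spectra. The acyl fragments should differ, though, with coumaroyl at 147.044, cinnamoyl at 131.049 and caffeoyl at 163.039, and an overall similarity score could obscure that difference.

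Does the rise in serotonin settle it? Infection stimulates tryptophan metabolism, and tryptamine feeds both serotonin and these other amides, so serotonin could rise whichever one we have. If we chose wrongly, the triple quadrupole would watch the wrong transitions at the wrong retention time. It could then miss our marker in two hundred beers while the labelled standard behaved perfectly.

We should therefore hold the custom order, because the risk of a wrong identity is substantial. First we should buy inexpensive unlabelled coumaroylserotonin and run it alone and spiked into the infected beer extract, requiring coelution and matching fragments at the same collision energy, particularly 147.044 and the serotonin-derived 160.076. If it passes, we order the label. If it fails, we confirm the structure the fragments favour against its own unlabelled standard, and spend the budget on labelling that compound.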